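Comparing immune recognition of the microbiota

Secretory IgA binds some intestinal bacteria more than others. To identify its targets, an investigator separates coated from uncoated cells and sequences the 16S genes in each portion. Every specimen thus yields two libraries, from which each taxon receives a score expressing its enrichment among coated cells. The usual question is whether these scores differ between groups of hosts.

Rarefying both libraries equally does not guarantee comparable scores, because their original difference in depth can still influence enrichment. First, therefore, record rel_depth = log2(IgA+ reads / IgA− reads) from each specimen's raw totals. The effect's direction and size are not established, so test rel_depth by PERMANOVA on Euclidean distances between score profiles. Then fit score ~ group + rel_depth + batch for each taxon, adding host covariates, and report the group effect with and without rel_depth. Where groups scarcely overlap in imbalance, regression cannot distinguish it from biology.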